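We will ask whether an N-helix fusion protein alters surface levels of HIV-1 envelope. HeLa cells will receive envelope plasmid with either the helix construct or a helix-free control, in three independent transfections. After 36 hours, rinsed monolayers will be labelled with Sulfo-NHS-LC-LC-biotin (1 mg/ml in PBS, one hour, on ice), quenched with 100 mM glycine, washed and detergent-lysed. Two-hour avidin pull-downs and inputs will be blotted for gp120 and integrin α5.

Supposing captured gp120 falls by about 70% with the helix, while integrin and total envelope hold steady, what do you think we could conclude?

Much of the envelope a cell makes stays in the secretory pathway, so I first ask whether the label could reach that pool. The sulfonated reagent is charged and crosses intact membranes poorly, ice suppresses endocytosis, and glycine quenches it before lysis. A few damaged cells could contribute, but similar leakage in both groups would tend to shrink the difference. To create a 70% fall, internal labelling would have to supply most of the control signal and largely disappear with the helix, which is implausible here.

Next I follow envelope that reaches the surface. Because gp120 is held noncovalently by gp41, it can be shed and rinsed away. Steady total envelope argues against wholesale loss, although a small surface pool could be shed without much changing the input. That would affect the explanation, but surface gp120 would still be lower. Steady captured integrin argues against a general failure of labelling, recovery or surface delivery.

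I would conclude that the helix reduces surface envelope, measured as gp120, by about 70% without reducing overall expression. Intracellular retention is the likeliest explanation, though establishing it would take evidence such as gp160 processing, localisation and gp120 levels in the medium.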